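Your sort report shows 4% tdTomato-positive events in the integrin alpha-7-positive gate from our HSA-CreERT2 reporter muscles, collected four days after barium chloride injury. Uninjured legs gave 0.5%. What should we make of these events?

My best bet is that most are differentiating myogenic cells or fiber debris, so I wouldn't call them recombined satellite cells yet. Tamoxifen timing decides which is likelier.

- If dosing ended within about two weeks of injury or continued afterward, suspect real recombination. Differentiating myocytes retain integrin alpha-7 and turn on HSA, probably before they fuse. Evidence for recombination at that stage is mixed, so check it in your mice as below. A washout of four weeks or more, with no doses after injury, should reduce this.
- After a long washout, suspect fiber fragments, either free or stuck to cells. Gate tightly on singlets, with a viability dye and a cell-permeant DNA stain.
- Macrophages that have eaten labeled fibers are plentiful at day four and can contaminate the gate. Exclude CD45, CD11b, CD31 and Sca-1 if the panel doesn't already.

First backgate the existing files. Recombined cells usually form a bright, distinct population, whereas acquired material tends to give a dim smear. Then sort a few hundred events onto slides and stain for DAPI, Pax7, myogenin and F4/80. Diffuse tdTomato with myogenin indicates myocytes, puncta with F4/80 indicate phagocytosis, and no nucleus means debris.

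Include an injured mouse without tamoxifen next time to measure leak. If you find bright myogenin-positive or Pax7-positive cells, confirm recombination by PCR on sorted cells. Recombination in either means the driver isn't fiber-specific on that schedule, so a knockout phenotype could partly come from progenitors.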